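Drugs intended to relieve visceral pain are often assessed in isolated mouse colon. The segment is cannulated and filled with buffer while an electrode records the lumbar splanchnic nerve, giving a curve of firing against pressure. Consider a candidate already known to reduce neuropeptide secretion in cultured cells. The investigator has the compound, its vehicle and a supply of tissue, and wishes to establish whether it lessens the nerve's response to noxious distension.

Make the test distension long and strong, rising from 0 to 120 mmHg over about 10 minutes. Approximately a third of the resulting response depends on substance P. The conventional ramp, which reaches 80 mmHg in about 100 seconds, is noxious but has no detectable substance P component, and can make an effective inhibitor appear inert.

Start at 1 mL/h, adjust the rate in pilot preparations, and then hold it constant. Suppress contractions with 10 µM each of atropine and nifedipine. Obtain two stable reference ramps to just 40 mmHg, which should limit premature release. Introduce drug or vehicle in separate preparations and maintain it through one test ramp.

At each pressure, calculate 100 × (firing − resting firing) / (peak increase during the second reference ramp). Compare the areas under these curves and verify that compliance is unaltered.

The method rests on little evidence, and the roles of duration and pressure have not been separated. Validate it locally with 10 µM aprepitant, an NK1 antagonist that should reduce the response.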